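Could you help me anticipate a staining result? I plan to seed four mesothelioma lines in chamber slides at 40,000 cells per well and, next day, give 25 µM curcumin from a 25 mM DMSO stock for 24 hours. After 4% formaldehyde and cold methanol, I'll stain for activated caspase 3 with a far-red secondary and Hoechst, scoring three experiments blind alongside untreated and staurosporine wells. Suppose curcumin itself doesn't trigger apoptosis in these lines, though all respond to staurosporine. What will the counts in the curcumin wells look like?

I'm asking what could make a cell score positive if curcumin isn't triggering apoptosis. My first thought is the solvent, since the comparison wells are untreated. Diluting 25 mM to 25 µM gives 0.1% DMSO. Apoptosis from DMSO generally takes concentrations of roughly a percent or more, so these lines would need to be unusually sensitive for it to raise the counts within 24 hours. A matched vehicle well is a tidy addition, but I wouldn't expect it to differ from the untreated ones.

Next I think about curcumin's own fluorescence, which could be mistaken for staining with a green secondary. It absorbs mainly violet and blue light and emits green, however, so it should contribute essentially nothing under far-red excitation. Cold methanol and the washes will also extract much of it. Any residue might add slight background in the Hoechst channel, but hardly enough to hide nuclei.

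I also wonder about the denominator. Curcumin can slow proliferation or loosen attachment without activating caspase 3, leaving fewer cells per field. That would lower the total count, but it would take substantial selective loss of healthy cells to inflate the positive fraction appreciably. I would express the result as a percentage of Hoechst-stained nuclei and record cell density alongside it.

So I expect the curcumin wells to look like the untreated wells for activated caspase 3, with only occasional positive cells, roughly a few percent or less depending on each line's background. Staurosporine should give a clear increase in all four lines, with condensed or fragmented nuclei. The curcumin wells may be somewhat sparser, but their percentage of positive cells should stay at baseline.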